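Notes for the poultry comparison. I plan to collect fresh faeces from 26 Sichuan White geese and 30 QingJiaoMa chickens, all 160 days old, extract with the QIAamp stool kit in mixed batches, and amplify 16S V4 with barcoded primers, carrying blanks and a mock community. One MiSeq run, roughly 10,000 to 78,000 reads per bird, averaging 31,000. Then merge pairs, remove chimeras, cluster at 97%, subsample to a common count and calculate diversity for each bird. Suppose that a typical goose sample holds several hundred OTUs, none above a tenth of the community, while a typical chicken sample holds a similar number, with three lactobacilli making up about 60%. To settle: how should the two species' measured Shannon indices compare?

Shannon diversity reflects both richness and evenness, so with similar OTU counts the comparison turns on dominance. Three lactobacilli at about 20% each contribute roughly 1.0 in natural-log units. Spreading the remaining 40% perfectly evenly over 400 OTUs adds about 2.8, putting the chicken ceiling near 3.7. A goose community with no dominant member and an ordinary abundance tail should exceed that.

Extraction could narrow the gap, because stool kits used without bead beating can under-recover Gram-positive cells. However, even a threefold loss would leave lactobacilli at a third of chicken reads, and goose Gram-positives would be affected too. The mock community should reveal a bias severe enough to matter. Subsampling to about 10,000 reads will lose some rare OTUs, but these carry little weight in the index. Clustering V4 at 97% might merge the lactobacilli, which would lower chicken diversity further and widen the gap.

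The geese should therefore have the higher measured Shannon index, roughly 4 to 5 against about 3 for the chickens, with some overlap possible between individual birds. The difference will reflect greater evenness at similar richness.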